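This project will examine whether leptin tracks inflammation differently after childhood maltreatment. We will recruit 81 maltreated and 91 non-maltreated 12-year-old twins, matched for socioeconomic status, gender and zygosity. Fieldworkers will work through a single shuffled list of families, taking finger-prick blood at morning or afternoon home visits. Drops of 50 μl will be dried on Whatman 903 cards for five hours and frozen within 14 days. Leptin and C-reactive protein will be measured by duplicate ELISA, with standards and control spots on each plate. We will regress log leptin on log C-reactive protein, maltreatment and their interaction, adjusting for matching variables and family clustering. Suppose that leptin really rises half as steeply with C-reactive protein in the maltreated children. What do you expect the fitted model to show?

The interaction coefficient estimates the difference between the groups' slopes of log leptin on log C-reactive protein, so the question is whether anything in collection or measurement would bend one slope more than the other.

Time of day is one candidate. Leptin peaks overnight and is lower during the day, so mixing morning and afternoon visits adds variation. To create or erase a twofold slope difference, however, visit time would have to track C-reactive protein strongly, and differently in the two groups. A single shuffled list makes that unlikely. Daytime changes are also roughly tens of percent, whereas children differ in leptin many times over. A proportional shift is simply added on the log scale, so timing should contribute a little scatter while leaving the slopes essentially intact.

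Measurement error in C-reactive protein is another candidate, since noise in a predictor flattens its slope. Variable time before freezing could add some, but both groups share the same handling, and duplicate assay error should be small against the wide spread of concentrations. Similar mild flattening in both groups would preserve the ratio of their slopes.

The fitted model should therefore show a positive slope in non-maltreated children and a negative interaction about half that size, with non-maltreated children as the reference. For illustration, a reference slope of 0.40 would give an interaction near −0.20 and a maltreated slope near 0.20. The maltreatment main effect will describe the group gap where log C-reactive protein is zero, so centring makes it easier to interpret. If the reference correlation is about 0.5, the interaction would lie roughly 1.5 to 2 standard errors from zero with 172 clustered children. The estimate should show the real blunting, although its confidence interval could well include zero.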